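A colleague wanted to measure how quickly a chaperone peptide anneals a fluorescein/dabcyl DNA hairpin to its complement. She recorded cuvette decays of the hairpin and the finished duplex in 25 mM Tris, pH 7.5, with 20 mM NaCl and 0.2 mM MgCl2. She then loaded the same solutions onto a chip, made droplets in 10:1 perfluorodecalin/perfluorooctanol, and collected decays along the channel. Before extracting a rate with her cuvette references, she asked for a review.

The run should be repeated at higher salt before she fits a rate. In this carrier, low salt can distort a hairpin's decay even when salt makes no difference in a cuvette, so her fit could count distortion as annealing. The interface is implicated, although the mechanism is unresolved.

1. Start with 1 µM hairpin in 25 mM Tris, pH 7.5, 150 mM NaCl and 0.2 mM MgCl2. Put this buffer in every aqueous inlet so that mixing cannot dilute the salt. Aqueous detergent should be unnecessary.

2. Record hairpin and duplex in both droplets and a cuvette, with and without peptide. Predilute peptide and DNA before combining them to avoid aggregation.

3. Compare the components. Agreement means amplitude fractions within about 0.03, hairpin lifetimes within 10–20%, and the duplex lifetime within about 3%. Aim for a reduced chi-squared below 1.1 in a shared fit.

4. If they disagree, raise the salt in both formats until they converge, since 150 mM rests on one hairpin, dye pair and carrier. If that fails, or low salt is essential, try a better-passivating surfactant and revalidate. Confirm that the peptide still binds.

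5. Check that equilibrated samples give the same decay at several channel positions, because drift could pass for kinetics.

6. Calculate reaction time as distance divided by measured droplet speed. Fit F = (1−α)F_start + αF_product, convolved with the instrument response, where α is the product fraction. Fix the validated references, each with amplitudes summing to one. This assumes that hairpin conformers interconvert much faster than they react.

7. If systematic residuals appear transiently, fit F = (1−α−β)F_start + β exp(−t/τ) + αF_product, where β is the intermediate fraction and τ is shared across curves. Roughly 10 ps resolution can expose a 50 ps component. Cross-check with longer stopped-flow traces, because a bright intermediate can resemble product.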